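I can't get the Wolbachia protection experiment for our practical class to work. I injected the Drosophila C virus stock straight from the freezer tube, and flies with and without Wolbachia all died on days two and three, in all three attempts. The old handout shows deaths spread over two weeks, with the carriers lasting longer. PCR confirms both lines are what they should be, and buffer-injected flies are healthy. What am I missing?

Your dose is almost certainly too high. Undiluted DCV stock can overwhelm Wolbachia protection and compress all the deaths into two days, so titrate it before the class.

1. Thaw one tube on ice, make single-use aliquots and store them at -80°C. Titrate from one of these so that the class gets virus with the same freezing history.
2. Make tenfold dilutions in your injection buffer, from 1:100 to 1:10,000,000.
3. Inject about 20 flies per line per dilution, plus buffer controls, using 3 to 6 day old flies of one sex and a fixed volume around 50 nl. Work from buffer up to the strongest dose.
4. Score daily for three weeks, excluding first-day deaths as injuries. Choose the dilution that kills Wolbachia-free flies at around days six to nine, with carriers lasting several days longer.

Use the handout's temperature, or a steady 22 to 25°C, since warmth speeds up the infection.

If even high dilutions kill within three days, plate some stock on LB to check for bacteria, then pass it through a 0.22 µm filter or replace it. If deaths slow down but the lines still overlap, check Wolbachia density by qPCR and rear the carriers at 25°C, because cool rearing weakens protection. A line carrying wMelCS is a good fallback, as it protects strongly.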